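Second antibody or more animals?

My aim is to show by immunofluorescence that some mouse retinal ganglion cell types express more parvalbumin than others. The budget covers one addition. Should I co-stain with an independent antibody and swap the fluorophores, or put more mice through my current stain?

Best answer: Most people would add mice, but that repeats any staining bias. Two parvalbumin stains can label identical ganglion cells while ranking their brightness differently.

Co-stain reporter-free tissue using well-separated fluorophores, reversed in a second piece. Avoid saturation, outline cells with another marker, subtract background, and calculate each stain's between-type ratio in the same cells. Matching ratios support your expression claim. A mismatch tracking the fluorophore implicates detection, while one tracking the antibody implicates the reagents. Without agreement, report only that named stain's intensity. Buy the second antibody.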